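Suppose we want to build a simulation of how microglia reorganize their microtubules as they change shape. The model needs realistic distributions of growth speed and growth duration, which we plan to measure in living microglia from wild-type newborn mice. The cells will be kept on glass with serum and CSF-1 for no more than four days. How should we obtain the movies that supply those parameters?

Growth measurements come from comets, which form as a fluorescent reporter binds growing microtubule ends. Comets need only low expression in some cells, so waiting 5-7 days for a specialized vector is unnecessary. In these cultures, single-stranded AAV-DJ supplies enough within two days. Therefore, deliver CBh-driven plus-tip eGFP in AAV-DJ at an MOI of 5 × 10^4. Because results vary between labs, check your first run against untreated and LPS-treated wells, expecting trackable comets and healthy, unactivated virus-only cells. With that confirmed, fit the model to speeds and durations from the day-two tracks.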